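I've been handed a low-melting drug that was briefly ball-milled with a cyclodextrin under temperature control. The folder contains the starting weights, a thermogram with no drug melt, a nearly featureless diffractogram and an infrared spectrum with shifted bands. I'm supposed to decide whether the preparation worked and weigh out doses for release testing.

Nothing in this folder tells me how much drug is left. The thermostat cannot prevent hot spots where the balls strike, and a badly depleted sample could produce all these traces.

I'll start with HPLC on replicate extracts, using the unmilled ingredients to check my extraction. Each portion I weigh will then be the target dose divided by the measured drug fraction. If much is missing, and neither further extraction nor rinsing the equipment finds it, I'll propose spray-drying or freeze-drying and choose by recovery.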